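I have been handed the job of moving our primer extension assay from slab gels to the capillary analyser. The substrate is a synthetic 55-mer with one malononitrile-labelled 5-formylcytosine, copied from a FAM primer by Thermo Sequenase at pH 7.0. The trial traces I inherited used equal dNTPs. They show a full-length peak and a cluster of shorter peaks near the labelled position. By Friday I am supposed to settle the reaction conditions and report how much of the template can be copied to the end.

A quick integration would count those short peaks as broken or uncopyable template, when their size depends partly on my nucleotide mix. This enzyme puts either A or G opposite the adduct, and it pauses after A. Changing the detector does nothing to that. I know the adduct reads as T in conversion sequencing, but supplying extra dATP would only feed the pause.

The share receiving A should be roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). That is about 60% now and about 30% with fourfold excess dGTP. These are insertion estimates, so I must not treat them as predicted peak areas.

I will use 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Each 10 µL reaction gets 3 pmol primer, 4 pmol template and 2 U enzyme, followed by two hours at 60 °C because insertion there is slow.

Support for this recipe is only qualitative, so I will run the old mix alongside and compare stalled with full-length areas. Some pausing may survive, and my report must state which mix produced the yield.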